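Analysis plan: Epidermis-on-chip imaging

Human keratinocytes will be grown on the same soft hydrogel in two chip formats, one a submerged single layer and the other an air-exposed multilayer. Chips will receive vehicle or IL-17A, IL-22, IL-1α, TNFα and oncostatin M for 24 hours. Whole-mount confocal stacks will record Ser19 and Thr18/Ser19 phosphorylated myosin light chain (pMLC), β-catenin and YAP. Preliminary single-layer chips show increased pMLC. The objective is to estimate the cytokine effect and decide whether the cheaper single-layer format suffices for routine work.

Primary analysis. Effects will be estimated separately by format. We predict higher pMLC in single layers and lower pMLC in multilayers despite their shared gel, so pooling could cancel two real responses.

For each independent batch, format and phosphorylated form, we will calculate R = treated/vehicle using background-subtracted mean intensities at matched depths. We will then compare log R between formats, paired by batch. Multilayer stacks will also be scored by layer and for continuity of suprabasal outlines. Because evidence for the decrease is limited, pilot multilayer chips will establish its direction and the replication needed.

Secondary analysis. Junction continuity and background-corrected nuclear/cytoplasmic YAP will be reported individually. Junction breakdown and YAP entry are anticipated in both formats, so neither will enter a contractility score or count as agreement on pMLC.

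Exclusions. Stimulation will be judged by IL-8 induction in effluent and the concurrent single-layer response. Falling pMLC will not disqualify a multilayer chip.

Decision. If the directions differ, questions about tissue myosin phosphorylation will require multilayers.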